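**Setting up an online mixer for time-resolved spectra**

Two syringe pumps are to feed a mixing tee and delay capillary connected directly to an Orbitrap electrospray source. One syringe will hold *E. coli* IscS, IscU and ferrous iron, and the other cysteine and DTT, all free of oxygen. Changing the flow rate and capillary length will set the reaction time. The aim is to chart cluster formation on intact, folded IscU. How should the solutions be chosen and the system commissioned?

**Likely trouble.** With the customary ammonium acetate in the syringes, expect weak or slow cluster formation. The reaction in the capillary takes place in the spray buffer, and ammonium acetate inhibits IscS-driven assembly on IscU. This is easily mistaken for poor mixing, too short a delay or inactive protein, and adjusting the plumbing won't remove it.

**Procedure.**

1. Test the chemistry in sealed anaerobic cuvettes before connecting the pumps. Use 200 mM ammonium acetate, 200 mM ammonium formate, and 50 mM Tris with 150 mM NaCl. Confirm a pH of 8.0 in each, and use the same protein and reagent concentrations throughout.

2. Record absorbance at 456 nm for about 25 minutes. Any deficit against Tris/NaCl is the overall cost of that buffer, including both slower assembly and faster decay. Use the traces to pick delays long enough for cluster to form.

3. For online work, first try anaerobic 200 mM ammonium formate, pH 8.0, in both syringes. Aim for 10 µM zinc-depleted IscU, 0.2 µM IscS, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT after mixing. At equal flow rates, double the concentration of any component supplied by only one syringe. Reproduce the full recipe before changing any part.

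4. Allow for less optical cluster signal than a typical Tris/NaCl recipe produces, and for cluster decay at long delays.

5. Plot the MS signal against delay and check its trend against the cuvette trace. Do not report ion fractions as yields or derive true rates from them.

**Resolution.** Fill the syringes with acetate only if its trace matches Tris/NaCl. Fill them with formate if it is clearly better than acetate. If the two lag equally, bypass the mixer, run the reaction in Tris/NaCl, and exchange timed samples into 250 mM ammonium acetate, pH 8, for spraying.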